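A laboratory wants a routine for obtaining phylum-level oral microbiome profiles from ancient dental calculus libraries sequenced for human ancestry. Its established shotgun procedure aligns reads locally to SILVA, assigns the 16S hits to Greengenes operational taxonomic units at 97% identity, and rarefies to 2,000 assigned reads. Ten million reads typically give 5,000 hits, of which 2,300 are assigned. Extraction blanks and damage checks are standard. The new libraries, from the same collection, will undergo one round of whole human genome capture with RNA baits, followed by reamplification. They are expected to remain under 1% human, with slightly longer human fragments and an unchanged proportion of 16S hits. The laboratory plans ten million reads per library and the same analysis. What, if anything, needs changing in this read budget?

Your present budget has little slack. Of 5,000 hits, 46% are assigned, and you fall below 2,000 if that rate drops under 40%. Since 2,300 is only a typical yield, some libraries may already be close to failing. What matters is whether capture preserves assignable reads as well as total hits.

Displacement by human DNA is negligible, because at under 1% it costs about 23 assigned reads at most. Slightly longer human fragments do not affect that calculation. Reamplification adds too few polymerase errors to matter at 97% identity, although it can add duplicates, which raise counts without adding information. Your blanks and damage checks address contamination and authenticity, but not yield.

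The baits need more thought. Baits made from the whole human genome include nuclear and mitochondrial ribosomal sequences, parts of which resemble microbial rRNA genes. They can therefore retain imperfectly matching ribosomal fragments, while hybridization, washing and amplification also select the microbial background by length and base composition. A library that remains 99% nonhuman is not necessarily a random sample of the original.

An unchanged proportion of 16S hits argues against massive ribosomal enrichment, but it does not show that the hits are of the same kind. Local alignment to SILVA can accept a read on the strength of a short conserved stretch, even if the rest is divergent, eukaryotic or chimeric. Assignment to Greengenes at 97% is much stricter. Capture could thus leave you with 5,000 hits of which fewer are assigned. I cannot tell the size of that effect from these figures, but a loss of just 13% would use up your margin. At an illustrative 30% assignment rate, you would have 1,500 reads and lose the sample at rarefaction.

I would therefore not carry over the ten million figure. Budget provisionally for twenty million reads per captured library, which tolerates an assignment rate down to 20% if library complexity holds. Before fixing the routine, compare the first few captured libraries with their uncaptured aliquots, using unique assigned reads to set the final depth and checking that the phylum proportions agree, since extra sequencing cannot correct capture bias.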